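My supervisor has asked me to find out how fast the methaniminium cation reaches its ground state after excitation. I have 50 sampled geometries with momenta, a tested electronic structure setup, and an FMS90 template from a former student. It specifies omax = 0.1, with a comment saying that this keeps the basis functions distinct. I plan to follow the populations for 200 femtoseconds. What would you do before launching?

Change that entry to 0.5. With 0.1, even a modest resemblance to an existing function disqualifies a back-propagated child, so the cation may appear to relax slowly simply because population has too few places to go. Pushing toward 0.9 can be harmful as well, since FMS90 also demands that each newly spawned child overlap its parent by more than omax. A middle value accommodates both demands. As that advice is empirical, run a fixed subset of your samples at 0.4 and 0.6 too, and verify that the decay barely moves.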